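Enhancer reporters are used to discover which DNA sites turn a gene on. Mutating one set of sites can extinguish the signal, while additionally mutating another restores it, because the first set blocks a repressor acting through the second. The normal and doubly mutated versions both work, concealing the contest.

Structural biologists trimming RNA can find the same shape of result. Long and short fragments fold correctly, but those in between do not, probably because severed strands pair up wrongly. In both fields, similar extremes can flank very different intermediates.

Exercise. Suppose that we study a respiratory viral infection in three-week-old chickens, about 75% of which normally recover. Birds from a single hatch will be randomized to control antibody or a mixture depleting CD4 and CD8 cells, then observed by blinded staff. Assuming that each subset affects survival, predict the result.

Solution. This design also samples only the extremes. Controls correspond to the normal enhancer, and treated birds to the double mutant. If one subset causes injury when its partner is absent, removing both removes that injury too. Survival could therefore fall or stay near 75%, and the latter would be misread as showing that neither subset matters.

Immunodeficient mice can survive a viral infection better after double depletion than after either single one. The mechanism is unknown, other mouse models behave differently, and chickens need their own check.

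Whereas the geneticist must remember the double, we must remember the singles. Run control, anti-CD4, anti-CD8 and combined groups concurrently, powered for the single depletions. A reversal should appear as better survival in the combined group than in the single groups. Even if survival is unchanged, follow daily weights through recovery and measure late tissue virus before ruling T cells out.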